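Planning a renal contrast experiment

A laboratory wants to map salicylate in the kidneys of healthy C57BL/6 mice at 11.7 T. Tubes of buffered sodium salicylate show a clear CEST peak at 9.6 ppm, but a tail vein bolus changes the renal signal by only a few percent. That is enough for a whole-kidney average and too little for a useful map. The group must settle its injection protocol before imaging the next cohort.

Inject aspirin DL-lysine in place of sodium salicylate, at the same molar dose. Aspirin lacks the exchangeable phenolic proton and is silent in a tube, but blood and liver esterases convert it to salicylate within minutes. With activation so quick, delivery apparently matters more. Expect kidney contrast to rise faster and reach roughly 15%, about three times what salicylate itself provides.

Dissolve the compound freshly in sterile water at 300 mM. A 100 µL intravenous bolus supplies about 240 mg/kg of aspirin, so confirm that this high dose is tolerated. Before injecting, record a B0 map, unsaturated images (M0) and baselines at ±9.6 ppm, with 6 µT saturation for 3 seconds and a 10-second repetition time. Afterward, alternate the offsets for 60–70 minutes, since both agents peak at 30–40 minutes. From the saturated signal Mz, calculate ST = 1 − Mz(+9.6 ppm)/M0, subtract the baseline mean, and smooth over about 20 images.

The evidence for the threefold gain is limited, so verify it in a few mice against equimolar sodium salicylate.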